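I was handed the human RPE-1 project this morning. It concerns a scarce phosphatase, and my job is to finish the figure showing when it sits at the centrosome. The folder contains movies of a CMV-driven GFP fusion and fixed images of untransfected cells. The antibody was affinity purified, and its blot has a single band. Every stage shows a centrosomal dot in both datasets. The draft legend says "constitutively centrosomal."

Most people would start by counting dots at each stage and citing the antibody as confirmation of the GFP. But would I get those same dots if the phosphatase visited only briefly? I could. CMV-driven excess might populate the centrosome at the wrong times, while the antibody might recognize a permanent coiled-coil protein that runs within the same band. Affinity purification would retain antibodies that bind both. Two unrelated errors would then give matching pictures.

So I need to knock mNeonGreen into the native gene, verify the insertion by PCR, and compare growth and mitotic duration with the parent line. Then I'll film gently with red tubulin, starting before mitosis, and score when the dot appears and disappears. If it's dim, I'll use two copies of mNeonGreen, because a stronger promoter would restore my original problem.

I'll favor a healthy knock-in, though blank stages only mean "not detectable." I have no proof of cross-reaction, so I'll also stain depleted cells. Meanwhile, the legend should describe the observations and leave native timing open.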